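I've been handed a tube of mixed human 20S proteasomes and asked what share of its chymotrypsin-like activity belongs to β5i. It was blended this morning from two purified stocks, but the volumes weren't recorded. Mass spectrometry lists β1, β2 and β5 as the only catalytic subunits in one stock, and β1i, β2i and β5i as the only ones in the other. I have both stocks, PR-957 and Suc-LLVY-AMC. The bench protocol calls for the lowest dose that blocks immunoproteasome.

PR-957 reports the β5i share correctly when it stops every β5i-containing particle and leaves β5 working. Those particles need not be equally sensitive. On the limited evidence available, the β1–β2–β5i intermediate needs more inhibitor than immunoproteasome does. In liver, kidney or small bowel preparations, a minimal dose can therefore leave β5i activity that gets credited to standard proteasomes. With such material, I would set the dose using that intermediate.

Could it be in this tube? The first stock has no β5i, and the second has no β1, so neither contains a particle carrying both. Catalytic subunits are built in during assembly, and mature 20S cores do not trade them on mixing. All the β5i here is in immunoproteasome, which makes that the right calibrator. I'll follow the bench protocol.

First, I'll titrate both stocks from about 10 nM to 10 µM, with the enzyme concentration I will use for the blend and a fixed pre-incubation of 30 minutes at 37°C. Vehicle wells will get the same amount of solvent, and I'll include enzyme-free blanks.

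Next, I'll add substrate, take blank-corrected slopes from the linear part of each trace, and calculate I = 1 − treated rate/vehicle rate. I'll choose the lowest dose that fully blocks the immunoproteasome stock, checking that the standard stock is spared. Going higher would only risk inhibiting β5.

Then I'll assay the blend in replicate at that dose, with both stocks on the same plate. Taking their activities as additive, the share is f = (I_blend − I_standard)/(I_immunoproteasome − I_standard). With clean controls, this is simply the fraction of activity lost.

Finally, I'll report one value with its replicate error and assign the rest to standard proteasome. I need no intermediate reference, bracketed range or immunodepletion. I'll label the result as a share of Suc-LLVY-AMC activity, since the two kinds of particle need not cleave it equally fast.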